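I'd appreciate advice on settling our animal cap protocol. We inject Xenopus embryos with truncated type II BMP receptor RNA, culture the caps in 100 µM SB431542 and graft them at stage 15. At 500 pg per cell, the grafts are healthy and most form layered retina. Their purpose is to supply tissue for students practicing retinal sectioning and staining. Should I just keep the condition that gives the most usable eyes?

Most researchers would start by picking the best-yielding healthy condition, and you should too.

Dose selection needs more care when someone wants to attribute retina to BMP inhibition alone. Your receptor can shut down much of Activin/Nodal–Smad2 signaling while only partly inhibiting BMP. That claim would require titrating against both phospho-Smads and stopping before Smad2 falls, with no guarantee of finding a selective dose. You are supplying practice tissue, so there is no mechanism to misassign, and blocking both pathways helps frog caps become retina.

Keep your present RNA and drug amounts. For each clutch, divide the number of usable retinas by the number of grafts attempted, counting deaths as failures. Divide the number your class needs by that fraction to plan the surgeries. Success is uneven across labs, so section a few eyes from a fresh clutch before making the full batch.

Label the recipe as dual inhibition for Xenopus caps. Anyone adapting it elsewhere should try it with and without SB431542, since extended dual treatment can dampen eye-field genes in adherent human embryonic stem cells.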